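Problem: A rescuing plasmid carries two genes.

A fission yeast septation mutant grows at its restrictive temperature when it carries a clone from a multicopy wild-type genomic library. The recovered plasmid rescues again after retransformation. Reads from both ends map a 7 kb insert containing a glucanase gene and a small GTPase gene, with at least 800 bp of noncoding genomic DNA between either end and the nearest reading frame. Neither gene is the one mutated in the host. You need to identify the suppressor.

The usual first move is to subclone each gene separately and repeat the growth test, and that is the right move here.

A library hit needs more investigation when the insert ends inside a coding region, because translation into the vector can create an altered protein that rescues when the normal one cannot. Your end reads exclude that. Both genes keep their own start and stop codons, well clear of the backbone, so there is no fusion to reconstruct.

1. Move each gene, with its native promoter and 3′ UTR, into the library vector. Leave the coding sequence as it is, without a tag.
2. Transform the mutant with each subclone, the parent plasmid and empty vector.
3. Spot serial dilutions of several transformants side by side at permissive and restrictive temperatures.
4. If one subclone matches the parent, report that gene as a dosage suppressor.
5. If neither does, check whether subcloning removed regulatory DNA, and test whether rescue needs both genes together.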